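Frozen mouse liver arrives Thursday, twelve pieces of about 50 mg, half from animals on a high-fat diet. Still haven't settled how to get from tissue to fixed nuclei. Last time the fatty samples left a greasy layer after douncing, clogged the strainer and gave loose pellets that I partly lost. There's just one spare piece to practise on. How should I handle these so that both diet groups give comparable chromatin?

I'd fix the tissue first, then release the nuclei and spin them through sucrose to leave the fat on top. Fixing first also means both groups are crosslinked before they start behaving differently.

Pulverise each piece on dry ice or under liquid nitrogen, and tip the powder straight into 5 ml of room-temperature PBS with 1% formaldehyde. Rotate for exactly 10 minutes, quench with 125 mM glycine for 5 minutes, and spin at 2,000 g for 5 minutes at 4°C. Check for floating tissue before removing the liquid, and recover any you see. Wash twice in cold PBS.

Resuspend in 3 ml of cold 10 mM HEPES pH 7.9, 10 mM KCl, 1.5 mM magnesium chloride and 0.5% NP-40 with protease inhibitors. Leave on ice for 10 minutes, then dounce with about 10 loose and 15 to 20 tight strokes. Spin at 2,000 g in a swinging bucket, lift off the fat with a wide tip and wipe the tube wall. Resuspend the pellet with a clean tip, move it to a fresh tube, and only then pass it through a pre-wetted 100 micron strainer, which should now run freely.

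Layer 1 ml of suspension over 3 ml of 0.9 M sucrose in the same buffer without detergent, and spin at 3,000 g for 15 minutes. Remove the layers from the top down, leaving about 50 microlitres over the pellet, and wash once in a low-bind tube. Keep the supernatants until you've counted the nuclei. If the pellet is loose or the yield low, dilute the supernatant with buffer and spin again. Two detergent washes are a reasonable fallback if the cushion loses too much.

Halve the spare while frozen to get two rehearsals, and take one through sonication, aiming for 200 to 500 bp. Process the real samples in batches of four, two per diet. Match them by nuclei count for sonication and DNA for the IP, because fatty liver yields fewer nuclei per milligram.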